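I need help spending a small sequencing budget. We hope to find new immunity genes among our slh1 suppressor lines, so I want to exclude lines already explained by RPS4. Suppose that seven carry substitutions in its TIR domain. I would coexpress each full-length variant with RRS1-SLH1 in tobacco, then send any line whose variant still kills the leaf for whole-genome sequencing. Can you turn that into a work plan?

Add one assay before ordering, or you may hunt new genes in lines explained by RPS4. The full-length test can miss about a third of suppressor-derived TIR substitutions. A38V and L101F pass it, although they eliminate killing by the TIR domain alone.

Infiltrate all seven as RPS4(1–250)-GFP, without RRS1, alongside wild type. Check protein on day two and death on day three. Failure here alone doesn't prove causation, so cross such lines to rrs1-1 and to rrs1-1 rps4-21. If the F1 plants at 21°C are stunted with high PR1 from the first cross and suppressed from the second, take that line off your sequencing list.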